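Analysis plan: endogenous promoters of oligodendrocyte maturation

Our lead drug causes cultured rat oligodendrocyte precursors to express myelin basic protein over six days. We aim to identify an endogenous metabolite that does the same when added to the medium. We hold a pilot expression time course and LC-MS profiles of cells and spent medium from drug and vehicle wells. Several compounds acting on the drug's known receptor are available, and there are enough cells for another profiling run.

Candidates will be ranked by their specificity to maturation. Fold change will not set the order, because large responses may reflect unrelated drug actions, and an exported signal may decline inside cells.

Design. We will select a compound that engages the same receptor in these cells but demonstrably fails to mature them. Engagement is required because a compound that never arrives would make every drug response look specific. Cells and medium from baseline, vehicle, drug and comparator groups will be profiled together, with six replicates each. The pilot will fix a sampling time before maturation appears. Purchases will wait for this run.

Ranking. After removing medium ingredients and changes shared with vehicle, we will retain significant changes of either sign. ANOVA with Tukey's test will define three tiers. In tier A, the drug differs from vehicle and comparator, which resemble each other. Tier B contains other drug–comparator differences, and tier C contains shared responses.

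Medium. Every candidate will be integrated from raw files at its mass and retention time without an intensity cutoff. We will not intersect the cell and medium tables, since dilution can keep a secreted molecule out of the latter. A rise in medium will earn promotion even when the cellular level drops. Nondetection will carry no penalty.

Testing. Leading candidates will be bought as the exact molecules and assayed across doses for myelin basic protein and viability. Class representatives will be allowed only lower down. Hits will be compared with structural neighbors and breakdown products.

Interpretation. Support for this ranking is limited, and a cellular decrease may simply mean faster use or slower synthesis. We will therefore measure each hit's biosynthetic enzyme and label each precursor separately, in case an endogenous pool masks one label. We will infer secretion only after an LDH release assay argues against leakage.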